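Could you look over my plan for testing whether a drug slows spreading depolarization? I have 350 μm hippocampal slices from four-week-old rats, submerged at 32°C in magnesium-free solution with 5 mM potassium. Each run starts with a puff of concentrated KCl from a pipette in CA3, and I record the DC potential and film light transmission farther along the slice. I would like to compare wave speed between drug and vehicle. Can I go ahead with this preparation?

In this solution, species and chamber largely decide whether spreading depolarization (SD) arises by itself. Submerged rat slices mostly produce seizure-like events, so an experiment that waits for spontaneous SD in them may collect none. Your KCl puff triggers the wave directly, however, and that works in submerged rat tissue. Keep your rats and your chamber, and run the usual comparison.

1. In pilot slices, find a puff that reliably starts a wave. Then fix its pressure, duration and position.
2. Assign slices from each rat randomly to drug or vehicle, keeping flow, temperature and time in the solution equal.
3. Confirm each SD by a large negative DC shift and a slowly advancing front of increased transmission. Check that the front starts at the pipette just after the puff.
4. Calculate speed as the distance along the wave's path between two points, divided by the difference in arrival times. Expect a few millimeters per minute.
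5. Compare speeds with the animal accounted for in the analysis, and report failed inductions separately, since the drug could also raise the threshold.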